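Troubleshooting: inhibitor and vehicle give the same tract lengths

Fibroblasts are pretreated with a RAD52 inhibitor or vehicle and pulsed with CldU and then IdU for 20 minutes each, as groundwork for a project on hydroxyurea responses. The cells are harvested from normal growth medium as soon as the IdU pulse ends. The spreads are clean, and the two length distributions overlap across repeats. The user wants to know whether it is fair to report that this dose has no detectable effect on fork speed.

These cells were collected straight after labelling, with no stall, so their tracts record how far the forks travelled. The ordinary reading applies.

Equal lengths deserve suspicion when labelled forks have been held in hydroxyurea and the question is whether they were degraded. With RAD52 inhibited, one nascent strand may be removed while the other still stains, and S1 nuclease digestion of permeabilised cells is needed to reveal the loss. Here there was no arrest after labelling, and distance travelled is the quantity wanted. Digestion could even distort it by cutting at daughter-strand gaps.

Use the existing slides. Measure IdU in isolated, dual-labelled fibres, convert micrometres to kilobases with your laboratory's calibration, and divide by 20 to obtain kilobases per minute. Take the median for each independent repeat, and give the difference between treatments with its confidence interval. If that interval is narrow and includes zero, report no detectable change in fork speed at this dose. Protection during arrest is a separate question for the later hydroxyurea experiments.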